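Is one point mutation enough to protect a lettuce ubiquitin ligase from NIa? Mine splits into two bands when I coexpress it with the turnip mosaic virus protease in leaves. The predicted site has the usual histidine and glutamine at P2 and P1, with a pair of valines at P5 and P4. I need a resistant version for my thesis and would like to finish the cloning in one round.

The common first try is glutamine to alanine at P1, but that could leave yours cleavable. Check the mutant with the cut shifted one or two residues each way, looking for valine at P4 and a small P1′. One residue upstream, your P5 valine and new alanine fill exactly those roles.

Make P2 and P1 both alanine, then rescan. This explanation rests on one protein and remains unmapped, so compare wild type and both mutants, tagged at each end, with active and inactive protease. Only the absence of fragments indicates resistance.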